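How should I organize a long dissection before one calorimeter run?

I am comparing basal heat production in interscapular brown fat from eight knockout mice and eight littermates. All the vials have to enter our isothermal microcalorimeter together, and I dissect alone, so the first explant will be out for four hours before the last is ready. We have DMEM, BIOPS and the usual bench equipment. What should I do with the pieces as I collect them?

Best answer: Put each piece straight into DMEM at 37 °C and leave it there until loading. Use high-glucose medium with stabilized glutamine, HEPES and 1% bovine serum albumin. Brown fat kept this way for up to six hours gives about as much basal heat as fresh tissue. Alternate genotypes as you dissect so that their waits match.

The ice bucket is tempting, but chilling lowers the very quantity you want to compare. Even in BIOPS, expect ice to cost about half the basal output, and 45 minutes of equilibration in warm DMEM will not bring it back. An isoproterenol control will miss the damage, because chilled brown fat still reaches roughly its normal stimulated output.

The evidence for warm holding is limited, so a modest loss remains possible. To check, include wild-type pieces harvested first and comparable ones harvested just before loading. Subtract medium-only blanks, calculate basal heat per gram over the same window, and divide held by fresh. Look for a ratio near one, with a confidence interval that excludes any loss large enough to matter.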